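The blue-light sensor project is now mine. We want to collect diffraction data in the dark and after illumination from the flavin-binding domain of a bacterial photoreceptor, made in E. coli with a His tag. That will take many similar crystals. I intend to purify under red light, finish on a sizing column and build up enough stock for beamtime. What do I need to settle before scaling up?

First I need to know which fraction crystallizes, and then whether it keeps. Stockpiling the dominant peak in the fridge assumes both answers.

For at least one His-tagged bacterial protein, that would reportedly fail twice over. Only its initially small dimer pool yields crystals, and although the dimer becomes dominant after about three days at 4 °C, stored protein gradually loses the ability to crystallize. A better-looking chromatogram therefore cannot vouch for my stock.

I will separate whatever peaks my sensor gives, concentrate each and set dark trays immediately. Spare protein gets flash-frozen, with one aliquot thawed and crystallized before I treat the rest as a supply.

Suppose a scarce dimer wins. Once the hit repeats, I will set replicate drops of fresh dimer and leave a little of that batch's monomer at 4 °C, in the dark, for three days. I will then separate it and promptly set any dimer with the same concentration, condition and lighting. If it does equally well, I will try ageing more. If it does worse, I will book extra preparations before beamtime.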